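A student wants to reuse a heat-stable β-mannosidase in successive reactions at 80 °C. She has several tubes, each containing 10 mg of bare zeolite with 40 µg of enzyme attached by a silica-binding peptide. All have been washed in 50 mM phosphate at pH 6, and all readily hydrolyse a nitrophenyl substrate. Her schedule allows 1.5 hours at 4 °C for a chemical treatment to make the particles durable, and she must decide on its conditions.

Question 1. Why might a gentle 0.5% glutaraldehyde treatment disappoint her?

It may leave something like half the enzyme free to come off. Peptide binding is reversible and zeolite supplies no amines, so the proteins need extensive links among themselves. A brief, cold reaction can require about 10% to achieve this.

Question 2. How should she set up the treatment?

She should span 0.5% to 10% across her tubes, favouring 10% if only one can be spared. The stock volume is the final volume multiplied by the target concentration and divided by the stock concentration. Thus 200 µL at 10% takes 80 µL of 25% stock and 120 µL of buffer. After rotation, each pellet gets three 1 mL washes.

Question 3. How does she pick the best preparation?

Support for 10% comes from few enzymes, so she must test hers. Buffer will not dislodge the peptide, so she should apply three five-minute, room-temperature challenges with 1 M betaine at pH 6, including an uncrosslinked control that ought to release enzyme. After assaying starting material, eluates and pellets, she should take the lowest dose that prevents release while preserving activity, and compare its reuse with the control's.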